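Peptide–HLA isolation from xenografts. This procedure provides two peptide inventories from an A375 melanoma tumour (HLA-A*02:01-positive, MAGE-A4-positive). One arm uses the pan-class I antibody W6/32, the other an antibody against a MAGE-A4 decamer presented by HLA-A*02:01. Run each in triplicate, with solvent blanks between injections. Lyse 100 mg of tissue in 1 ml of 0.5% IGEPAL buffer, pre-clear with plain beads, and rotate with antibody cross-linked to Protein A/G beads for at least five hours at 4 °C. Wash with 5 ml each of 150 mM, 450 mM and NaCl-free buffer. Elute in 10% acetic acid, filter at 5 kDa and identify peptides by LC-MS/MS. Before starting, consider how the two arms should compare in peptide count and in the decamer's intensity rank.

The W6/32 arm should yield far more peptides, roughly thousands, with the decamer well down the intensity ranking. The specific arm should yield a short list, perhaps tens, with the decamer at or near the top.

W6/32 captures HLA-A, -B and -C largely regardless of their cargo, so the decamer is a small part of a repertoire drawn from thousands of proteins. The second antibody selects for the peptide and HLA together, leaving most of that repertoire behind. The decamer's rank should therefore rise sharply even if its absolute intensity changes little.

Could it appear merely because HLA sticks to coated beads? Any complexes surviving the pre-clear and salt washes that way would carry mainly the most abundant peptides, so sticking would not lift a minor one above them. Likewise, a chance spectral misassignment is unlikely to produce a leading signal in all three replicates, and this tumour has both the antigen and the allele needed to present the real peptide. A large rise in rank can be read as specific enrichment.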